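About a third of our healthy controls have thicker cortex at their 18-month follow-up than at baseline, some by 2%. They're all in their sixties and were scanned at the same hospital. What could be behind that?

Most likely it's ordinary measurement noise. Healthy people in their sixties lose roughly 0.5 to 1% of thickness over 18 months, while rescan differences are often 1 to 2%, and larger regionally. A third showing gains is about what you'd expect.

If mean change is slightly negative with symmetric scatter, carry on and keep the gainers, since excluding them would exaggerate thinning. Use a longitudinal pipeline, such as FreeSurfer's, to reduce the noise.

For the largest gains, check baseline scans for motion, which makes cortex look thinner, and follow-up surfaces for included dura. Apply the same QC to the largest losses.

Also plot change against scan date, since one hospital can still mean different scanners, coils or software. If there's a step, add that change as a covariate.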